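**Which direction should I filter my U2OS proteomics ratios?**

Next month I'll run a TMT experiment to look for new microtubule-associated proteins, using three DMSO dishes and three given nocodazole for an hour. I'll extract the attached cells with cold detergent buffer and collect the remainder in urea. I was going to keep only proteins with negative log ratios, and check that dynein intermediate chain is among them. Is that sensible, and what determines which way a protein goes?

**Best answer:** Keep the positive ratios too. In this preparation tubulin goes down, but dynein, dynactin, BICD2 and LIS1 go up, while most proteins barely move. Your filter would lose that group, and your check would make a successful treatment look like a failure. Check for reduced tubulin and EML4 or MAP4 instead, and don't normalise to dynein either. A histone is suitable for loading.

The reason is partly understood. After nocodazole, the dynein subunit DYNC1LI1 shifts to the nuclear envelope and withstands extraction there. That much is known. Relocation is the probable cause of the whole group's increase, but how the gain divides between the envelope, kinetochores, cortex and stalled cargo hasn't been settled.

That uncertainty doesn't alter your next steps, because a loss-only filter misses these proteins wherever they sit. Rank by depletion, save the risers, and image candidates with and without drug, before and after detergent. Accept the ones that drop with tubulin and sit on microtubules, and image any flat or rising suspect before crossing it off.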